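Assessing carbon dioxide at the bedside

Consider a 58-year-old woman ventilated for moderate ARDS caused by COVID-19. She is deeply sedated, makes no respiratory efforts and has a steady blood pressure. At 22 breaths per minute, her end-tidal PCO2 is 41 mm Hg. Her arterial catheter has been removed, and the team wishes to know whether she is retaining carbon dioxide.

A normal end-tidal value offers little reassurance, because in ARDS it falls short of arterial PCO2 by a variable amount, typically around 10 mm Hg. Although this resembles fixed dilution by dead space, a long pause and a slow exhalation abolish the average difference. Gas mixing, movement towards venous PCO2 and fuller emptying are the likely reasons.

Provided she can tolerate a pause, set the rate to 10 and the inspiratory-to-expiratory ratio to 1:2, without altering oxygen. Immediately apply a 10-second end-inspiratory hold. Read PCO2 as the first 4-second exhalation finishes, confirm a plateau without breathing efforts, and return to her usual settings.

This single reading is the estimate. If her arterial value were 52, one would predict 53–54, give or take 6–7. A fixed-dilution model could predict a figure 5 or more too low. Anything above 48 suggests hypercapnia, although roughly a quarter of cases are missed.

The technique rests on little evidence and is unvalidated in severe ARDS, hypocapnia, circulatory instability and brain injury. Arterial blood taken just beforehand provides a check and remains necessary for precise control.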